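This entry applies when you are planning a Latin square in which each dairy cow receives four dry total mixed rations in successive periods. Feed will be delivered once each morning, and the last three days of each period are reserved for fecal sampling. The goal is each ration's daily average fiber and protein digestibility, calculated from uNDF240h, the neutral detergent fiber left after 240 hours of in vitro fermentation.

Sample around the clock in every period, and pool within each cow.

1. Collect feces every 2 hours for 72 hours. Fecal uNDF240h can cycle daily, so grabs taken 0–4 hours after feeding can underestimate digestibility. Using each cow as her own control does not remove that bias from ration means, and neither do extra cows or days.
2. Combine equal portions into 24-hour composites. These track the mean of their samples with fewer assays, although agreement with total collection isn't established.
3. Analyze each period's ration and feces on a dry matter basis, because each ration has its own marker content. Digestibility (%) = 100 × [1 − (diet marker / fecal marker) × (fecal nutrient / diet nutrient)].
4. If only one daily visit is possible, go about 8 hours after feeding. Treat that hour as provisional, because it rests on limited evidence from hay-fed, tie-stall Holsteins.
5. If the rations may differ by only a few points, book the night shifts. Single-time samples cannot be trusted with differences that small.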